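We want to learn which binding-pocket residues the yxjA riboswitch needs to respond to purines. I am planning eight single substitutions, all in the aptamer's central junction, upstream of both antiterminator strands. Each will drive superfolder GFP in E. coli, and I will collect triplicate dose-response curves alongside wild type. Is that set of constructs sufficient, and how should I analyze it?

Yes, that set is sufficient. Extra constructs become necessary when several pairs are swapped across the terminator stem and the mutant stays on, since such swaps can impair termination despite preserving complementarity. Your substitutions all lie in the aptamer. Deleting it would turn all eight into the same construct, so separate terminator controls would tell you nothing about their differences.

Sequence the plasmids, then grow three independent colonies of each with wild type on the same plate. Use a defined medium and a ligand series running from zero through the wild-type plateau, as solubility allows. Keep the solvent concentration constant, and include medium blanks and cells without GFP.

Read the cultures at a similar growth stage. Subtract the medium blanks, divide fluorescence by optical density, and subtract the corresponding value for nonfluorescent cells. Compare the baseline, plateau and half-maximal concentration of each responsive mutant with wild type. A flat curve shows that the substitution disrupts regulation, which can reflect either binding or folding. Go ahead with the eight mutants as planned.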